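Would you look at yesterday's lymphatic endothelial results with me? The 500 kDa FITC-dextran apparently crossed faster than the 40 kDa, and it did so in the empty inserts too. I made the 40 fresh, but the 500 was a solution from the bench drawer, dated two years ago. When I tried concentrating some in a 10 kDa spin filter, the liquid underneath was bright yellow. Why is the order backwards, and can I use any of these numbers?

Your old 500 kDa stock almost certainly contains free fluorescein label or small labelled fragments. Intact 500 kDa dextran should stay above a 10 kDa filter, so the bright yellow filtrate is strong evidence. Two years in solution at room temperature allows hydrolysis and possibly microbial degradation. The small products cross quickly, and the reader cannot distinguish them from dextran. The same reversal in empty inserts confirms that you do not need a lymphatic transport mechanism to explain it.

Discard the 500 kDa values and any size-selectivity ratios based on them. Blank correction will not rescue them, because even a small contaminating fraction can dominate what crosses a monolayer. The 40 kDa results are usable if that tracer was in separate inserts and its standards and controls look normal. If both FITC tracers shared an insert, their signals cannot be separated.

For the repeat:

1. Make fresh 500 kDa stock from powder. Store single-use aliquots in the dark at −20 °C.
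2. Spin samples of both working stocks through 10 kDa filters and compare filtrate fluorescence with the input, using the old solution as a positive control. Aim for well under 1% in the filtrate.
3. If the fresh material fails, dialyse it or wash it repeatedly in the spin filter until the filtrate approaches background. Do not try to salvage the old stock, since larger fragments would remain.
4. Run coated empty inserts first. The 500 kDa should cross more slowly, by roughly threefold from diffusion alone and possibly more with small pores.
5. Repeat both sizes in parallel on cells, at about 0.5 to 1 mg/mL, with matched fluid levels and several time points. Give each tracer its own standard curve, because labelling density differs.

Save some receiver medium from the new run and spin-filter that too. If most of its fluorescence is retained, you have direct evidence that what crossed the cells was macromolecular.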